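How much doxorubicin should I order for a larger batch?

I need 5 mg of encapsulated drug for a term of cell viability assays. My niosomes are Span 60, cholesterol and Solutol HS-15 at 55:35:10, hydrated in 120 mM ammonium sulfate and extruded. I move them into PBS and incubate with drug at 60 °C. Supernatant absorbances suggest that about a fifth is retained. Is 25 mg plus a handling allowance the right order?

Fix the loading before you order, because your yield is probably avoidably low. Heating suits rigid liposomes, but it appears to dissipate the gradient that pulls doxorubicin into these niosomes. Load at room temperature, and replace PBS with pH 9 Tris, which can roughly double entrapment.

Exchange a small batch into 0.1 M Tris, pH 9.0, just before use. Combine nine volumes with one volume of 1 mg/mL drug in saline, starting near 1:10 drug to membrane mass. Keep it dark and sample at 15, 30 and 60 minutes. Pellet part of each sample at 4 °C, dilute supernatant and whole suspension equally in 1:1 isopropanol and Tris, and read at 482 nm against matched standards.

The entrapped fraction is f = 1 − supernatant concentration/total concentration. Order 5 mg/f, plus an allowance for purification losses. If f is 0.6, that means about 8.3 mg before losses.

These conditions rest on limited evidence, so budget from your own pilot. Spin a vesicle-free control and check total drug recovery, since alkali can precipitate or degrade doxorubicin. Also include vesicles with Tris on both sides, because some uptake needs no gradient.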